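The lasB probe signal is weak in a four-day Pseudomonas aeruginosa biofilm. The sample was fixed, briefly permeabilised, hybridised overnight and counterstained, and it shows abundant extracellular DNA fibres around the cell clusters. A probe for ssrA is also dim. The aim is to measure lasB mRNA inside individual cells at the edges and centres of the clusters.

Weak signal calls for partial DNase I digestion when the target RNA lies on extracellular fibres, where the DNA bound to it obstructs probes. Here the target is cytoplasmic, so that shielding does not apply and digestion should be unnecessary. Proceed with ordinary FISH troubleshooting. Dim labelling of abundant ssrA suggests poor probe entry, degraded RNA or a general detection fault. Optimise permeabilisation, use fresh RNase-free reagents, and check formamide concentration and microscope settings. Once ssrA is bright throughout the clusters, measure lasB per cell against a scrambled-probe background.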